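When is a negative control really a treatment? One example is the DMSO and polyethylene glycol used to dissolve anti-infective drugs. Given alone to infected mice, it can ease the disease, leaving the drug less room to show a benefit.

Another is the saline injection used when labelling pain-responsive neurons. Restraint and a needle prick stimulate the same brain region, so early labelling fills the control with marked cells and weakens the contrast with a painful injection.

Each control does part of what the experiment is supposed to detect.

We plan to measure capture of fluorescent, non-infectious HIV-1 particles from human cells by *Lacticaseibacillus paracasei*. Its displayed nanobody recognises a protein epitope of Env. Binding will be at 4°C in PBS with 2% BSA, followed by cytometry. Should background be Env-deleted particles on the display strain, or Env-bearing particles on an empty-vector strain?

The first option introduces a different material, whose own activity would count against the effect. Like the solvent or the needle, Env-deleted particles could supply signal unaided, making the nanobody appear weak. Worse, the test particles may not share that background, so prefer the second option.

With *L. rhamnosus*, particles lacking Env stick more than those carrying it, probably because producer-cell glycoproteins bind lectins. A mannoside removes most of this and preserves capture. Whether *L. paracasei* behaves alike needs checking.

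1. Match the stocks by p24 and apply each to both strains.
2. Run every combination with and without 50 mM methyl-α-D-mannopyranoside.
3. Keep the sugar if Env-deleted binding drops and capture does not. If background remains, titrate it or change competitor.
4. Report all four values, subtracting empty-vector from display signal for Env-bearing particles.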